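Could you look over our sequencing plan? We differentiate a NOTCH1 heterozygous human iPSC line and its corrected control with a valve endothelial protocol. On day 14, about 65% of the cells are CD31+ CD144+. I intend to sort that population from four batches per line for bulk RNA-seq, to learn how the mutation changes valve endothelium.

Split that population before you sequence it. Even valve protocols yield vascular endothelium, which also carries CD31 and CD144. If your lines make different amounts of it, the difference will look like gene regulation by NOTCH1.

1. Stain unfixed cells for viability, CD144, LEPR and CLDN5. LEPR marks endocardium, including valve endothelium, and CLDN5 marks vascular cells. Avoid selecting on NPR3, which valve endothelium lacks.
2. Use antibodies against extracellular epitopes, and confirm CLDN5 staining on live vascular cells. An antibody against the cytoplasmic tail makes everything look negative.
3. Gate live CD144+ singlets, setting the LEPR and CLDN5 boundaries with fluorescence-minus-one controls.
4. Collect LEPR+ CLDN5− cells for your genotype comparison. Save the CLDN5+ cells separately and record their share in every batch.
5. Check by qPCR that both fractions express CDH5, and that your target has more LEPR and ADGRG6 but less CLDN5 and PDGFB.

Experience with this sort is limited, so pilot it on both lines. Call the product endocardial-enriched, since chamber endocardium passes the gate too.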